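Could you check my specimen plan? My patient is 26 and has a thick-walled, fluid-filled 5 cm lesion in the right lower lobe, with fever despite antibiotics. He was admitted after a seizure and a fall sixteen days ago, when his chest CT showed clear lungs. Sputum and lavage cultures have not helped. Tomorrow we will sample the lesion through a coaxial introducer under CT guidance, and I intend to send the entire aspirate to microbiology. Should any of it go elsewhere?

Send it all to microbiology. Keeping some aspirate in formalin for a cell block pays off when a lesion could be cancer, because cores sometimes miss tumor that suction picks up. Your patient's lungs were clear sixteen days ago. A 5 cm cavity forming that quickly after a seizure is an abscess for practical purposes, and fixing part of the sample would only take material away from culture.

Confirm that the tip lies in the fluid, attach a syringe to the introducer, and aspirate before withdrawing. Keep everything sterile and unfixed. Request a Gram stain and aerobic and anaerobic cultures with susceptibility testing. Anaerobes matter particularly here, since he probably inhaled oral contents, so use your laboratory's anaerobic container and deliver it promptly. Add fungal and mycobacterial cultures, and tuberculosis PCR if his history makes that plausible.

Tell the laboratory which antibiotics he has received, because they can suppress growth. Watch for pneumothorax, bleeding and pleural infection afterward, discuss whether he needs drainage, and follow the lesion to resolution as usual.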